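When does an experiment really begin? For cultured rat visceral fat, it begins in the cage. Angiotensin II suppresses lipoprotein lipase mRNA in tissue from fed animals collected at midday, but fasting the donor removes the response, probably by depleting a protein that relays the signal.

For protein-producing yeast, it begins in the holding vessel. Cultures left longer in slow continuous growth can need more sugar for upkeep and die sooner once growth is nearly stopped. Nobody knows why. In each case, uniform handling fails to cancel earlier differences.

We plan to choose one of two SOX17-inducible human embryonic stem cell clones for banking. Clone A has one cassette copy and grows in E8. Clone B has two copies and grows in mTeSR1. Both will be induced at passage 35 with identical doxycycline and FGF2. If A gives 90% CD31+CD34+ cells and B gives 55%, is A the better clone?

The candidates arrive by different routes, and cells carry their former conditions with them. Each clone's medium acts as the donor's feeding or the yeast's wait does. Here it favours A, so we could discard a good clone or wrongly blame its second copy.

Maintenance medium alone can produce a gap this large. Expect about 90% after adaptation to albumin-free E8 and 50–65% without it, although the evidence is limited to one line and the cause is unknown. Matching both clones in mTeSR1 would be fair, but could sacrifice purity in both.

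1. Move B into E8, and carry both clones in it for three passages as a starting point.
2. Induce together with 500 ng/mL doxycycline for five days.
3. Replate on day 2 and add 25 ng/mL FGF2.
4. Rank the clones on the same harvest day, and bank the winner from E8.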